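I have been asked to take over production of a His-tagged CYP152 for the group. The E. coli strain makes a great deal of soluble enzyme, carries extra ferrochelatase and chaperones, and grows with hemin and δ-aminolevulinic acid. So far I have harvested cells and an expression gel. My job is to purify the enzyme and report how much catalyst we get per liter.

A quick purification and protein assay could overstate the catalyst about twofold, since even supplemented cells can leave half this enzyme heme-free. I will first mix the cleared lysate with hemin at 2% of its total protein mass and allow 16 hours for binding, then spin and purify. I expect roughly half as much holoenzyme again, at about 75% occupancy, so my report must rest on measured heme. The evidence covers few enzymes, and an untreated sample will let me check the gain in loading and activity.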